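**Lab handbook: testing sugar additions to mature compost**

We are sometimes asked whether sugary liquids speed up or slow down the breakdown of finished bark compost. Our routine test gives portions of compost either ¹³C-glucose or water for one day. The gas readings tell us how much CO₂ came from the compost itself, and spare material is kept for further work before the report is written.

1. Run ¹⁵N pool dilution alongside the gas test, because microbes can respire sugar while degrading compost for nitrogen.
2. Mix ¹⁵NH₄Cl (99 atom%, about 3 mg N/kg) into matching jars. Larger additions can dampen responses.
3. Extract with KCl at 0, 4 and 24 hours. Measure ammonium-N (M) and ¹⁵N atom% excess (E), since uptake masks production.
4. Calculate gross mineralisation over time t as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).
5. Compare both fluxes with controls. Lower compost CO₂ with higher mineralisation indicates decoupling and cannot establish slower breakdown.
6. Pilot first, because the evidence comes from one forest soil.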